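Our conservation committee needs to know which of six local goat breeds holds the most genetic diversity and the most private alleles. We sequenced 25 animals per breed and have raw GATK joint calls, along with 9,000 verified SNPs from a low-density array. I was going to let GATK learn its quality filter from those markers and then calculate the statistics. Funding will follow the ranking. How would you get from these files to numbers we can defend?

False SNPs can inflate diversity and masquerade as private alleles, so your ranking depends on what the filter learns. Some verified markers will probably be poorly mapped or strand-biased in your reads. Variant recalibration would treat them as good examples, and a high-sensitivity tranche would relax its cutoff to retain them, passing many artifacts too.

1. Take the array sites, with their annotations, out of your raw calls.
2. Reject those with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking the thresholds against your distributions and counting what is left.
3. Use only the remaining sites for both training and truth, with a prior of 13.
4. Recalibrate the unfiltered callset, apply the 99.9% tranche and calculate your statistics from the passing SNPs.

Support for this cleanup is indirect, and its effect will vary among cohorts. Repeat the ranking with a stricter tranche and with ordinary hard filtering. If a breed leads only under the most permissive filter, inspect its private alleles before recommending that it receive the money.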